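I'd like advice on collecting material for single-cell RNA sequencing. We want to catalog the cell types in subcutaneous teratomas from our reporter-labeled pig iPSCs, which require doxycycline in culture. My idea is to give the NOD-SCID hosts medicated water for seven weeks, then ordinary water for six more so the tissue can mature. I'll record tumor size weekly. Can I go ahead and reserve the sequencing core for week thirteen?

Reserve a slot in week eight as well. Your six-week wait assumes that the grafts keep growing on ordinary water, but tumors from pig iPSCs that need doxycycline can regress despite seven weeks of dosing. The loss can show by about the third day and reach roughly half the tumor's size by the seventh. By week thirteen, you might have little to dissociate. How common this is remains unknown, since it rests on informal observation of a single line.

Keep your induction period, using 1.5 million cells per injection and 2 mg/mL doxycycline in the water. Budget for only about half the hosts developing tumors.

The most useful change is to measure each tumor on the day you swap the bottles and every day afterward. Leave a few tumor-bearing mice on the drug, so you can see whether any decline is tied to withdrawal. Have the dissociation reagents ready beforehand.

Keep the later booking only if the grafts stay stable or enlarge. If their diameters fall, take them for sequencing within about a week of the swap.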